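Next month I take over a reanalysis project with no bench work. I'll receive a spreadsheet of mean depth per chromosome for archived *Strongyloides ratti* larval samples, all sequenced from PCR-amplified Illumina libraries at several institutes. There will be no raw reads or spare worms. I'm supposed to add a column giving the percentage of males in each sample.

First I should look for rows that must be female, such as infective larvae. Those XX larvae can give an X:autosome ratio of about 0.7, which 2(1 − R) would turn into 60% males. The number traces to just one dataset, and labs don't all see the same thing, so I'll check each institute separately.

Where its females run low, I'll call their ratio b and try 2(1 − R/b) for samples with ratio R, matching stage as closely as possible. That presumes a common bias and equal DNA per larva. Where there are no females, I can borrow b from a similar protocol, without knowing how well it travels.

Why would two X copies give too few reads? Most likely it is GC bias, perhaps introduced by PCR. Coverage in such libraries depends on GC, and this X has about two percentage points less than the autosomes. Mapping, assembly or a true shortage of X DNA might also contribute.

I'll keep the plain formula wherever females are near 1, use b elsewhere, and flag the adjusted percentages as tentative.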